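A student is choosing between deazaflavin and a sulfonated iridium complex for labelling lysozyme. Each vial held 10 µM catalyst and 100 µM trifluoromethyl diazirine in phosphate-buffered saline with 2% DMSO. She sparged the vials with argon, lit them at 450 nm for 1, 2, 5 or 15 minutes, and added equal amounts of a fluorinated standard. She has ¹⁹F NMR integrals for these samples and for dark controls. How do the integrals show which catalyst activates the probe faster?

An integral is proportional to the concentration behind it. Write the diazirine integral as g × D and the standard integral as g × k × S, where D and S are concentrations, g is that spectrum's scale and k is a relative response that stays constant under fixed acquisition settings.

Dividing removes the scale, leaving R = D/(kS). The dark control retains the starting concentration D₀, so R₀ = D₀/(kS). The surviving fraction is therefore R/R₀, and

conversion (%) = 100 × (1 − R/R₀).

Conversion would understate deazaflavin's ability in a DMSO-rich mixture, where the excited catalyst turns solvent into dimethyl sulfone and breaks down sooner. These vials contained buffer with just 2% DMSO, a level it tolerates. The student can compare her existing samples directly.

She should plot conversion against time and rank the catalysts by the early points, since curves that have reached 100% cannot be told apart. She can then confirm her choice on lysozyme in aerated buffer, because equal probe consumption need not give equal labelling.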